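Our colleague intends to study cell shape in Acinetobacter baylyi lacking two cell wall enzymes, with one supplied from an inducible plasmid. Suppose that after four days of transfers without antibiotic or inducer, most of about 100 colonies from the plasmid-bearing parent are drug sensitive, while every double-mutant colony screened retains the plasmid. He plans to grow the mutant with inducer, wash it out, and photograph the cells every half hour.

His plan is appropriate. Depletion is premature when trouble building a strain is the only sign that it needs its plasmid, as with Vibrio cholerae O395 Δhnox ΔnosP, which grows well once cured. Here the finished mutant keeps a plasmid that its parent readily sheds under identical conditions. Whatever causes that retention, passage offers no null to photograph.

He should keep an induced culture for comparison and measure residual enzyme at each time point, since uninduced expression may persist. Proceed with the depletion and relate cell shape to the protein remaining.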